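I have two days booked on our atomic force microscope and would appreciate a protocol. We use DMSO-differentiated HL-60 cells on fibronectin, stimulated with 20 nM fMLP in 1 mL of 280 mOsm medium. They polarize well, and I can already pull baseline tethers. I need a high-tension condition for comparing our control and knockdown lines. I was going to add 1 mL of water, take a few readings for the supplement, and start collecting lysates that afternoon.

Tether force in stimulated HL-60 cells rises detectably only once dilution exceeds what the cells can buffer. Your addition gives 140 mOsm, where force may well stay near 40 pN. Establish the dose before collecting lysates.

1. **Set up a range.** The water required is V(C₀/C − 1), where V is starting volume, C₀ is starting osmolarity and C is the target. In separate dishes, add 1, 2 or 3 mL to reach 140, 93 or 70 mOsm. Include 20 nM fMLP in the water.
2. **Look first.** Lasting leading edges suggest continued buffering. Expect them to disappear at 70 mOsm.
3. **Take paired readings.** In fresh dishes, probe the same cells before dilution and about five minutes later. Touch each with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, withdraw 10 µm, and hold. The step at breakage is the static force F.
4. **Filter the traces.** Discard those with several steps, which mean several tethers. Discard tethers surviving beyond 15 seconds, because actin grows into them.
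5. **Calculate apparent tension.** Use T = F²/(8π²B), assuming a constant bending rigidity B of 2.7 × 10⁻¹⁹ J. At 70 mOsm, expect roughly 55–60 pN, or a gain of about 80 µN/m.
6. **Select the weakest shock that reliably raises force within cells.** It should also displace WAVE2 from the membrane and increase Akt S473 phosphorylation.
7. **Confirm without water.** Strong dilution has side effects, so repeat key findings using a 40% radial substrate stretch, with control cells plated on substrate already stretched.
8. **Compare both lines at baseline too.** Different starting tensions can converge at 70 mOsm.

The lack of response at 140 mOsm rests on limited evidence and does not rule out small or transient rises. The exact threshold is unknown and results vary between labs, so let your own titration decide.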